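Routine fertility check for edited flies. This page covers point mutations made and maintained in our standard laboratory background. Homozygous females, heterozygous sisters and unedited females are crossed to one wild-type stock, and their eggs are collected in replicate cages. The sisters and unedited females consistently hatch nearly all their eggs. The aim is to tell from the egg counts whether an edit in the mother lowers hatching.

1. Look at the controls first. A subfertile parent stock can disguise a maternal effect, making it necessary to stage embryos and compare them with and without background arrests. Both of ours hatch well, so ordinary counts suffice.
2. Score 300 to 400 eggs per genotype after 48 hours at 25°C, which allows for late hatchers.
3. Compute one minus the unhatched fraction for each cage, since cages are the independent units.
4. Report the difference from each control with a confidence interval, retaining all eggs, because no background failure needs excluding.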